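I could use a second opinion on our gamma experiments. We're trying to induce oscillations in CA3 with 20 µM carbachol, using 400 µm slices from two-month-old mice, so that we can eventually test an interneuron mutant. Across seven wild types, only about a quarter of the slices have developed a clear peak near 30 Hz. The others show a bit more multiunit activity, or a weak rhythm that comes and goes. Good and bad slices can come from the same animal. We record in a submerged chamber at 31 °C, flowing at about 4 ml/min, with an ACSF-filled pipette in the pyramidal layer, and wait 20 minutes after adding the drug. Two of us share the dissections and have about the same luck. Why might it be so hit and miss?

My best bet is marginal oxygenation. Gamma is metabolically demanding, and a submerged 400 µm slice perfused on one side at 4 ml/min can have enough oxygen to spike but too little to sustain fast interneuron firing. That would fit the variation within animals and across both dissectors.

Raise the slices on mesh so both faces are perfused, keep the bath shallow, and increase flow to 6–10 ml/min. Use short, gas-tight tubing and prewarmed, well-bubbled ACSF. The quickest test is to double the flow on a weakly oscillating slice while holding temperature steady. If a peak grows within minutes and fades when you turn it back, you have your answer. An interface chamber at 32–34 °C is the dependable fallback.

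If flow makes no difference, look at slice level and angle, which determine how much CA3 circuitry survives. Cut horizontal slices from ventral to middle hippocampus, log their positions, and store them at interface for at least an hour. Try several sites in CA3 before rejecting a slice, and allow 45–60 minutes for power to settle. Kainate at 100–200 nM is a useful positive control.

Before starting the mutants, fix your criterion for an oscillation and record the success rate per animal, since discarding failures could hide the phenotype.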